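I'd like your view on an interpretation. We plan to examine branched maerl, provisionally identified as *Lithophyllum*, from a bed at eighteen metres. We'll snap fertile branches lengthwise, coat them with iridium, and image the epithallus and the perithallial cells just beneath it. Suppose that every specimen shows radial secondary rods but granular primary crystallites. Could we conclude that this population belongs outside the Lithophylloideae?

Your argument would go from not seeing a shape in the outer tissues to saying that the plant lacks it. That works only if those tissues reliably reveal the shape when it is present. Otherwise, members and non-members of a group can give the same picture, however many you examine.

True *Lithophyllum* can give exactly the picture you describe. Its perithallial crystallites often look granular, and its epithallial side walls only sometimes show good rhomboids. Nobody has established why, although the crystals may dissolve and regrow. You would risk rejecting a correct identification, so on those images alone I would call the shape undetermined.

Base the score on the hypothallus, where regular plates are most likely to be seen. Loose branches may lack a basal layer, so look for old, buried conceptacles with prostrate cells growing across their roofs. In several of those cells, view the outermost wall face-on at the junction between filaments, looking for thin rhomboids roughly 0.3–0.4 µm wide. Experience elsewhere is mixed, so check the tissue difference in a sequenced *Lithophyllum* prepared alongside.

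If the hypothallus is granular too, use DNA before reassigning anything. If it has rhomboids, those and your radial rods support Lithophylloideae, though no particular species, and the granules nearer the surface don't count against that.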